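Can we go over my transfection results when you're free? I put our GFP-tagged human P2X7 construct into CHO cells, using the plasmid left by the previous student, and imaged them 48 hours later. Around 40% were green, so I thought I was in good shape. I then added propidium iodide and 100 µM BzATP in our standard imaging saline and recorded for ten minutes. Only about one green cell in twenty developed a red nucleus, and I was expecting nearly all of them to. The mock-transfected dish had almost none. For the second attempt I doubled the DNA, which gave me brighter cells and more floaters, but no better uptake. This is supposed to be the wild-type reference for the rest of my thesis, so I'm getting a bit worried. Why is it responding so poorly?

My best bet is the assay conditions, followed by the inherited plasmid.

1. Calcium and magnesium in standard saline inhibit P2X7, and propidium enters slowly. Try magnesium-free saline with 0.2 mM calcium, 300 µM BzATP and 1 µM YO-PRO-3 or 25 µM ethidium at 37°C. If you use ethidium, confirm with YO-PRO-3 before accepting the pore as normal, since ethidium can enter some cells that exclude larger dyes.
2. The construct may not be wild type. Sequence the whole plasmid now, looking for loss-of-function variants such as E496A or a truncated tail.
3. The tag may impair trafficking or function. Look for membrane fluorescence, and fall back on untagged P2X7 with separate GFP.

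Compare both salines side by side, ideally alongside a verified construct. If only that construct responds, replace yours. Also return to your original DNA amount and image at 24 hours, since the floaters may have been your strongest expressers.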